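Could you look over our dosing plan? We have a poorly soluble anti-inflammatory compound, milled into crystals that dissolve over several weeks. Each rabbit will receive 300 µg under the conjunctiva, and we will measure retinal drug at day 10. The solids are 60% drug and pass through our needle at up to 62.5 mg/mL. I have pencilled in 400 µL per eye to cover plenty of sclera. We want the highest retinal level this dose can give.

Concentrate the dose. Minimum volume is dose divided by the product of drug fraction and injectable solids concentration: 0.3 mg/(0.6 × 62.5 mg/mL) = 8 µL. Inject that posteriorly, assay what leaves the needle, and record reflux.

A broad bleb covers more sclera, but it also meets more conjunctival blood vessels and lymphatics, which may remove drug first. A compact depot can give several times higher retinal levels. Evidence is limited and the mechanism untested, so keep a 400 µL comparison group with identical drug and excipient masses, adding only saline.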